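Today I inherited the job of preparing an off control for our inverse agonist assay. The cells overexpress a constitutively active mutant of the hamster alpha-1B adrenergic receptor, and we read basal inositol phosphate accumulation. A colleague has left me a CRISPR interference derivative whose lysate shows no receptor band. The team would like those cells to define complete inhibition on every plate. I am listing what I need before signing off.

An empty lane cannot tell me these cells are silent. With a very active receptor, a small remnant can sustain much of the response without agonist. For US28, the rule of thumb is half the signal from a tenth of the protein, although I cannot assume that figure transfers. I will assay original, repressed, and receptor-free cells together, then calculate (repressed − receptor-free)/(original − receptor-free). Any real remainder would inflate every compound's apparent inhibition if I called it zero. The receptor-free cells will define complete inhibition.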